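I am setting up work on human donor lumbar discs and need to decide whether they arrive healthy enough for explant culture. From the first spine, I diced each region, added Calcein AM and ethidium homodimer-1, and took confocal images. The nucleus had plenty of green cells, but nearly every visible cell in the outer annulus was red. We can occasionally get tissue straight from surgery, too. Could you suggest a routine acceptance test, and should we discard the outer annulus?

Keep it for now. Calcein AM can miss living cells in dense annulus, probably because it penetrates poorly, while ethidium still stains dead ones. Healthy tissue can then appear almost entirely dead, even when diced. Use collagenase first, and let fresh tissue show whether the assay works.

1. Begin a dead control more than a day ahead. Snap-freeze tissue in liquid nitrogen and thaw at 37°C twice, then hold it in PBS at 56°C for 24 hours.
2. Obtain the freshest, healthiest tissue available for every region. This matters most, because a dead control cannot expose unstained living cells. Surgical tissue may contain real death, so run a fresh bovine disc alongside it.
3. Remove bone and cut 3–5 mm pieces, separating nucleus, inner annulus and outer annulus.
4. Digest samples and controls in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C.
5. Move each piece into 1 mL of serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1. Incubate for 1 hour at 37°C, protected from light.
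6. Wash twice, coverslip in PBS and take confocal images immediately. Choose settings with both controls, since live tissue alone invites underexposure of the red channel.
7. Count three or more fields per piece, away from cut damage. Viability is 100 × green/(green + red).

Look for more than roughly 85% in every healthy control region and almost zero in killed tissue. If fresh annulus falls short, work on dye penetration before rejecting any donor.

The recipe rests on limited bovine work, so these controls must validate it for human discs. Also count red nuclei in killed pieces with and without digestion, since losing dead cells would flatter a donor. You can omit collagenase wherever fresh human tissue stains well without it.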